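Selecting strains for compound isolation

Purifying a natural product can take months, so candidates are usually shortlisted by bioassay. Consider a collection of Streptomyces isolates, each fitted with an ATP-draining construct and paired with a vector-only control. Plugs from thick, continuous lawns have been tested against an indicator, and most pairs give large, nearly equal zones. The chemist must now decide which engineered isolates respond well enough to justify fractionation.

A shortlist drawn from these plates could discard good responders. Dense growth can activate antibiotic synthesis without any construct, probably because food runs out, leaving little visible difference within a pair. Rank the isolates only after retesting at about 10³ viable spores per plate, where controls are more likely to remain quiet. The evidence is narrow and varies among laboratories, so verify the effect against plates receiving 10⁴ and 10⁵. Before rejecting an isolate, compare its pair by LC-MS, since equal zones can conceal unequal chemistry. Dense cultures may still suit the eventual harvest.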